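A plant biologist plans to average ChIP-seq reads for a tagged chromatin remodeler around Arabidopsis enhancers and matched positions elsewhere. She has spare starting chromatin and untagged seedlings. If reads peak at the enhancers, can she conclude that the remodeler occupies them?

ChIP counts are proportional to starting abundance times pull-down recovery, so either can create a peak. Abundance alone does so at some mammalian sites, making it a risk to check in Arabidopsis. Input measures abundance, so ChIP divided by input estimates relative recovery.

She should sequence matched input to similar depth, plot both deduplicated libraries at enhancers and controls, and compare their ratios, distrusting gains caused by input dips. Recovery includes nonspecific capture, so she should claim occupancy only if the enrichment disappears in untagged seedlings with the same antibody, or an independent assay confirms it.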